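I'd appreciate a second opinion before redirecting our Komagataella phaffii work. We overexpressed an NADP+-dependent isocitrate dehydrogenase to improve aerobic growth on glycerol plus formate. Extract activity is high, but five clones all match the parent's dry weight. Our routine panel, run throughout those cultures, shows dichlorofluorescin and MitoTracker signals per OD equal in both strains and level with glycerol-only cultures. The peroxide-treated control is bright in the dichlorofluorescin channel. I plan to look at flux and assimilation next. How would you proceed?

Go ahead with that plan. An active NADPH enzyme sometimes appears useless because it drives up reactive oxygen species and the damage consumes the gain. The response varies from one laboratory to another and needs checking in each strain, but your panel has already done that. The construct raises no oxidant signal in the relevant medium, mitochondrial staining is intact, and the control shows that the dye responds. An antioxidant comparison would have no added stress to relieve.

Start by asking whether the enzyme carries flux inside the cell. Extract assays supply abundant substrate, so use isotope tracing and measure NADPH and NADP+ in rapidly quenched samples. If nothing has shifted, check localization and isocitrate availability.

Then measure formate consumption and follow carbon-13 formate into protein-bound amino acids. Consumption with little incorporation would direct you toward assimilation. Measure adenylate energy charge in the same cultures to look for an ATP shortage.

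Meanwhile, record the construct as active in extracts but giving no biomass advantage in this medium, and freeze the clones.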